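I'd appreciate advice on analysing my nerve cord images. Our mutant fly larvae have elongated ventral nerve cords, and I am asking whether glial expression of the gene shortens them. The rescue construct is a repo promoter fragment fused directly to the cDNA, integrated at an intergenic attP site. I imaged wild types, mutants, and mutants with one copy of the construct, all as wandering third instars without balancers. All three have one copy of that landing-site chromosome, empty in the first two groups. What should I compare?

Compare the construct-carrying mutants directly with your ordinary mutants.

That baseline can mislead when expression relies on a driver that itself changes the phenotype. The repo-GAL4 enhancer trap, for instance, disrupts repo and can lengthen a mutant cord, so it calls for mutants carrying the driver alone. Your construct only borrows a copy of the promoter and sits between genes. Both native copies of repo are intact, there is no GAL4, and the landing site is shared across groups. You therefore have no separate driver to control for.

Take the mean cord length for wild types (W), mutants (M) and construct-carrying mutants (R), counting each larva once. Measure between the same landmarks with the genotypes hidden. Report M − R with its 95% confidence interval, and give the fraction rescued as (M − R)/(M − W).

An interval clearly above zero supports rescue, while a narrow interval around zero means that this construct does little for cord length. Provided the fragment is expressed in glia as expected, your three groups answer the question.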